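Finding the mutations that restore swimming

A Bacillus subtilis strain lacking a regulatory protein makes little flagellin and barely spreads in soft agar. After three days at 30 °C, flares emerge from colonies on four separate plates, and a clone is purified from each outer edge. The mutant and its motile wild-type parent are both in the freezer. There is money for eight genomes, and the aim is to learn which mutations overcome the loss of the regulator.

It is tempting to sequence only escapers and their parent, then credit the gene hit most often. However, an advancing edge rewards anything that speeds spreading, even in wild type. Within days, one clone can gain both a suppressor and a general adaptation. If adaptations cluster in one gene while suppressors scatter across a pathway, counting hits picks the wrong gene.

The essential step is therefore to put wild type through the same selection. Run independent colonies alongside the mutant, matching medium, temperature, lighting and duration. Pick and purify their edges identically, however ordinary they look. A freezer stock cannot show what the plates select.

Spend the eight genomes on both unselected parents, four escapers and two wild-type edge isolates. Call variants, including large deletions, and subtract those in each isolate's parent. Compare backgrounds by gene, since the substitutions may differ. Genes hit in both are probable adaptations to soft agar.

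Next, group the mutant-specific changes by operon and pathway before discarding any as passengers. Favor those that would counteract the defect. If losing the regulator overactivates a response, look for damage to that response's activators.

Add controls when a recurrent gene remains ambiguous. A gene mutated in a fraction f of selected wild-type lineages is missed by n controls with probability (1 − f)^n. Two controls miss it a quarter of the time when f is 0.5, and sequencing that gene alone in more isolates is cheap.

Finally, test whether the escapers make flagellin again. Rebuild the candidate and the shared adaptation, separately and together, in the unselected mutant, and put the adaptation into wild type. Score spreading early, before new suppressors arise. Until then, report only candidates. Evidence on how often this pattern occurs across species is thin, and shared mutations may still contribute to the rescue.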